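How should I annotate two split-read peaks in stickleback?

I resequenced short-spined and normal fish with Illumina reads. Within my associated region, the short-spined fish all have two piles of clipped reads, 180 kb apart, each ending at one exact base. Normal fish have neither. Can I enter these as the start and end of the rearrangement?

Not yet. Reads from DNA absent from your reference can collect on a short matching repeat at an unchanged location, giving equally crisp, carrier-only piles. One insertion could explain both.

Run long-range PCR across each position in homozygotes of both types, allowing for oversized products, and sequence the amplicons with long reads. A position where carriers match the reference is probably intact. Add the recovered allele to the reference and realign. Both piles should disappear, and a leftover suggests misassembly or another variant. Meanwhile, annotate them only as trait-associated clipping.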